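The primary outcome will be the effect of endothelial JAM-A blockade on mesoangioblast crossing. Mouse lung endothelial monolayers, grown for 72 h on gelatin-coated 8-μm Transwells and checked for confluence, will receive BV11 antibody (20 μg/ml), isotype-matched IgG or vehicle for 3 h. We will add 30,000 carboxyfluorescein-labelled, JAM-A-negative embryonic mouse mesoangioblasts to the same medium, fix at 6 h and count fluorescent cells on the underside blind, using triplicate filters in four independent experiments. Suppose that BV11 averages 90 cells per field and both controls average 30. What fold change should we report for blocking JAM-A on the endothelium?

Let's first ask whether the antibody runs out. At 20 μg/ml we have about 130 nM, or roughly 10^13 molecules in 100–200 μl. Even 10^5 endothelial cells with a million JAM-A molecules each offer only 10^11 sites, so the excess is roughly a hundredfold.

That leaves free antibody around the mesoangioblasts, which could conceivably change their motility. However, they lack JAM-A, and the isotype control, which covers generic IgG effects, matches vehicle. We would need an unrelated cross-reaction strong enough to triple crossing, which is unlikely.

Could we be running out of cells? Assuming a 0.33 cm² insert, we add about 900 per mm², or roughly 300–700 per field with a 20× objective. A count of 90 is comfortably below that ceiling, although a much smaller field would bring us closer.

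We should therefore report 90/30, a threefold increase in mesoangioblast crossing at 6 h with endothelial JAM-A blockade, relative to isotype IgG and equally to vehicle. The confidence interval should come from the four independent experiments.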